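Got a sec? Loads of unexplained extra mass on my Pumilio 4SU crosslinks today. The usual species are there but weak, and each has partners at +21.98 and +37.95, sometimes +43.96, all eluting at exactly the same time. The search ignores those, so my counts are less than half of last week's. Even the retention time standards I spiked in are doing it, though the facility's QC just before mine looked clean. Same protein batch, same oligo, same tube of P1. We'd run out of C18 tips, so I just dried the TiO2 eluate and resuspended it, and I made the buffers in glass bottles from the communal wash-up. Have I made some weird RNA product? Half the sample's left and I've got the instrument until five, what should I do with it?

Those are almost certainly salt adducts: sodium (+21.98), potassium (+37.95) and two sodiums (+43.96) replacing protons. They form in the spray, hence the co-elution and affected standards. The skipped desalt and washed glassware are the likely culprits, and your crosslinks should be fine.

Desalt the remaining half. Borrow a C18 tip from the facility, and make fresh solutions in plastic with LC-MS water. Wet with acetonitrile, equilibrate with 0.1% formic acid, and load at pH 2 to 3. Wash three times with 50 µL of 0.1% formic acid, elute in acidified 60% acetonitrile, dry briefly and resuspend in fresh solvent. Allow an hour, and meanwhile run standards alone to check the system is clean.

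Failing that, ask for an extended trap column wash, or freeze the sample and rebook.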